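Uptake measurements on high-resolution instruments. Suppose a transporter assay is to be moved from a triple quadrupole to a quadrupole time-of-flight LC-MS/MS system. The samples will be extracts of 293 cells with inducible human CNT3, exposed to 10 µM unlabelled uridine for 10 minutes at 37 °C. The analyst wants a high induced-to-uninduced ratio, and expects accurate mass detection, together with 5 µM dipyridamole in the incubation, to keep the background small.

The dipyridamole matters more here than the analyser. At 5 µM it nearly quadruples the uridine signal of the uninduced cells and only about doubles that of the induced cells, halving the ratio. Better mass resolution cannot tell one source of unlabelled uridine from another. Leaving the inhibitor out restores most of the achievable contrast, and the ENT1 blocker nitrobenzylthioinosine (NBMPR) does slightly better, giving a little over twentyfold. The analyst should therefore replace dipyridamole with 50 nM NBMPR, added to both cultures along with the substrate.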